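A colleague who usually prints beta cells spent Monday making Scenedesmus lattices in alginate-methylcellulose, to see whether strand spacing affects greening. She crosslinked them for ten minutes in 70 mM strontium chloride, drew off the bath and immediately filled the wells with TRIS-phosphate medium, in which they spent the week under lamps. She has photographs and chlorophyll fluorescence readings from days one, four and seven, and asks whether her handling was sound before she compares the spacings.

Her handling was sound, and she can go ahead with the comparison.

The step worth checking in such a protocol is where the algae go after crosslinking. Printed Scenedesmus moved directly from strontium into an RPMI-based medium can look normal and then die over several days. Constructs headed for mammalian co-culture therefore need five minutes in TRIS-phosphate medium first. Her lattices, however, went straight into TRIS-phosphate and stayed there. A separate soak would only have put them in the same liquid twice, so there is nothing to add or repeat.

She should calculate photosynthetic yield for each lattice as Y(II) = (Fm′ − F)/Fm′, where F is steady fluorescence in the light and Fm′ is the maximum during a saturating pulse. She can then plot yield against day for each spacing, using readings taken under the same illumination, and set the photographs alongside. Each lattice counts as one replicate, however many spots she measured on it. If one design greens more slowly, she can consider the ordinary explanations, such as shading or nutrient supply.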